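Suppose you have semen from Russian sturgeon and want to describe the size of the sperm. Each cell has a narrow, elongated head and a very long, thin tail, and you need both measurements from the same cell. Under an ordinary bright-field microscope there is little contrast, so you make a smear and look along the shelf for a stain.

Many of you would pick Diff-Quik or eosin and wait for the tail to darken. Unfortunately, the head swells first, and Diff-Quik's fixative does not prevent it. Cut the time and you can scarcely see the tail. When timing merely exchanges faults, change the stain.

Spermac shows both parts at close to their electron microscopy dimensions. Fix for five minutes, dry for fifteen at 37 °C, then use A, B and C for one minute each, with tap-water rinses after all three. This rests on modest evidence, so examine your first dried slides for rounded heads.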